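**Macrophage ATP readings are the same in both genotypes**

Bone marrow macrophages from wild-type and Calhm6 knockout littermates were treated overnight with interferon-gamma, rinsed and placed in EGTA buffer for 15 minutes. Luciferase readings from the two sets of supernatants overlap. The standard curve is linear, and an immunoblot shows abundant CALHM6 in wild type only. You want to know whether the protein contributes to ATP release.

**Likely cause.** Brief calcium removal opens CALHM1 but gives no detectable ATP release through CALHM6. The probable reason is that CALHM6 stays mostly inside the cell until recruited to the surface. A strong band does not show where the protein is, so your result may be a false negative.

**Remedy.** Let ATP accumulate during stimulation, with calcium present.

1. Seed about 150,000 cells per well in a 48-well plate. Match densities between genotypes, because cell contact may matter.
2. Preferably use resting cells, which make CALHM6 within two hours of stimulation. Primed cells are untested, so if you must use them, include both stimuli and pilot the timing.
3. Use ordinary medium with normal calcium and magnesium and no chelator.
4. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. The inhibitor protects slowly released ATP from breakdown. Give unstimulated wells of each genotype the inhibitor alone.
5. Leave the plate for three hours at 37°C. Do not wash or replace the medium, since it holds your signal.
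6. Read the supernatants by luciferase against nanomolar standards in matching medium.
7. Calculate dependent release as (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout).

**Checks.** Expect a difference on the order of 10 nM, depending on volume and cell number. Slight lysis could supply that much, so measure LDH release. Also check how much spiked ATP survives three hours, especially in serum.

**Limits.** These conditions rest on little evidence and may not be optimal, so confirm the result in cells from several mice. Success would not show that calcium is required or that ATP crosses the CALHM6 pore itself. The opening trigger is still unknown.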